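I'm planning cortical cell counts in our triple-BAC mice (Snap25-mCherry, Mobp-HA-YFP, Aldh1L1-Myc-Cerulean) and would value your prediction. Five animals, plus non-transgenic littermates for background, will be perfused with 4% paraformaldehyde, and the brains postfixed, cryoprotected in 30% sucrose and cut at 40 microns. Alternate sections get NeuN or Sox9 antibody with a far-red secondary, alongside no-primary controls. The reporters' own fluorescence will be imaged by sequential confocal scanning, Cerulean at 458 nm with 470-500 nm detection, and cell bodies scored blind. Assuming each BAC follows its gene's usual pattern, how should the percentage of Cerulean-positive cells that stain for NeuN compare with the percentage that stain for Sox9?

Cerulean is fairly dim, and 458 nm is off its excitation peak, so unamplified imaging could miss faint expression in neurons. Would that change your comparison? Undetected cells enter neither percentage, and even with better detection, a large neuronal population would have to express the reporter to close the gap. That would contradict the usual Aldh1L1 pattern you're assuming, which in cortex is strongly astrocytic. Your littermates will also set the autofluorescence threshold. So I expect the Sox9 percentage to be far higher, at roughly 85 to 95% or more of Cerulean-positive cell bodies, since Sox9 marks astrocyte nuclei. NeuN should be near zero, with occasional apparent overlap where an astrocyte hugs a neuron.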